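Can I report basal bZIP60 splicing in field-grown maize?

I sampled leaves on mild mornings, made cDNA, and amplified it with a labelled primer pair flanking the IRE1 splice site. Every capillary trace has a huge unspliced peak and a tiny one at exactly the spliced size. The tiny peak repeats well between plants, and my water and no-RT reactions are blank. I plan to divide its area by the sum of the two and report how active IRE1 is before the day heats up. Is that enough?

That ratio could report IRE1 activity in leaves that have none detectable. PCR across the bZIP60 double hairpin can generate a small, repeatable, spliced-size peak from unspliced template. Your blanks cannot reveal it because they contain no such template. The effect is known in Arabidopsis, so you need to measure whether it occurs in maize and how large it is.

1. Most importantly, amplify maize genomic DNA, which contains no spliced molecules, beside your cDNA. Check that it gives the same unspliced amplicon. Use several replicates at roughly matching unspliced template input, with identical primers, polymerase and cycling, and load everything on one run.

2. Dilute the templates to see whether both peaks respond linearly under the same conditions. A saturated unspliced peak inflates any percentage.

3. If both are linear, calculate f = S / (S + U) from the spliced and unspliced molar signals. Calculate the same fraction, b, for genomic DNA. Percent spliced is 100 × (f − b) / (1 − b). A third, slower peak is probably heteroduplex, so give half to each form.

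4. If the large peak saturates whenever the small one is visible, report copies. Process a dilution series of in vitro transcribed spliced RNA like your samples, starting with about 1 to 1,000 copies, and fit area against copies over the linear range. Copies per microgram equal N × D / m − B, where N is interpolated copies, D is the cDNA dilution factor, m is micrograms of input RNA, and B is the genomic background on that scale.

5. Set a threshold, such as three standard deviations above the background mean. DTT-treated tissue should clearly exceed it, and IRE1-deficient material, if available, should correct to about zero.

Report leaves below the threshold as "no splicing detected above background." Lower activity remains possible.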